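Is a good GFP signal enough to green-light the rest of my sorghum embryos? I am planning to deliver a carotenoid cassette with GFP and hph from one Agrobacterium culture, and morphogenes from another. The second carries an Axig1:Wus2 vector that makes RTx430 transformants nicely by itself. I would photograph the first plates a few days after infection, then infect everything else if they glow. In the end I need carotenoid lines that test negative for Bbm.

A go-ahead based on glowing plates would mistake delivery for the recovery of plants. Your vector can work by itself yet give no trait-bearing plants as a helper in RTx430, although the evidence for this is limited. A helper with PLTP driving Wus2 and Bbm, pGL190, does produce morphogene-free trait plants.

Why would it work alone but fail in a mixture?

The cause hasn't been settled. Axig1 may produce too little WUS to stimulate neighbouring cells that got only the trait. Other differences between the vectors, or embryo and culture conditions, could explain it too.

You can choose without knowing the cause. Either begin with pGL190, or run it beside your vector on one divided embryo batch, with the same carotenoid culture and controls for each culture alone. Grow the plants, discard escapes and Bbm carriers after PCR, and identify independent events by adaptor-ligation PCR. That also checks your cassette, whose performance isn't established. Stay with your vector if its event yield matches, and give the remaining embryos to pGL190 if only that works.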